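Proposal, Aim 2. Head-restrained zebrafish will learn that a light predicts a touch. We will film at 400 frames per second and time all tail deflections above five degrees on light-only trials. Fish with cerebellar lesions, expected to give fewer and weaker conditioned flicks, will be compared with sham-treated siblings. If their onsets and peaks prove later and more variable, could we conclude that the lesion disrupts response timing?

Review. Your groups will differ in the proportion of signal to background, and a statistic fed by both can change while the property of interest stays fixed. Genomics has a familiar example. Some DNA sites appear to bind a protein merely because they yield more material before the antibody is added, probably by fragmenting more readily.

Your background is spontaneous tail movement. In mouse eyeblink work, small random movements exceed the 0.1 closure threshold and constitute more of a weak learner's responses, mimicking faults in onset and peak. I can only suspect this in fish, but it would add scatter and, if true responses precede mid-window, delay. Your result could thus reflect weak learning alone.

Please estimate false detections from unstimulated periods and show deflection amplitude against latency for both groups. Specify trial amplitude as a covariate in the primary timing models, with fish as a random effect, and retain the unadjusted fits for comparison. Adjusting means leaves the extra scatter, so compare each fish's coefficient of variation again at a higher threshold, chosen blind to treatment. A difference surviving among large, similarly sized flicks would support your conclusion.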